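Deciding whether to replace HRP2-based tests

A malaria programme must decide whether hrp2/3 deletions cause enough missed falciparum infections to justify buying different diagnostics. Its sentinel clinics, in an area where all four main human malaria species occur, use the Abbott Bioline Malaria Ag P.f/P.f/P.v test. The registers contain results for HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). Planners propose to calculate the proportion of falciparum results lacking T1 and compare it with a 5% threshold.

The decision depends on establishing which T2-only results are falciparum. Despite its label, T2 appears to react with most P. malariae and P. ovale infections, which leave the other test lines blank and so mimic a deletion.

The expected falciparum share of T2-only results is dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum giving T2 alone. The coefficients are provisional cross-reaction rates. If F were 800, M 60, O 20 and d 0.01, only about a tenth of these results would be falciparum. A true 1% would appear as nearly 9%, prompting a needless switch.

The programme should proceed as follows.

1. Record every line of each valid test, and take a dried blood spot before treatment.
2. Classify T2 alone, however dark, as malaria of unresolved species. Count it as malaria, but withhold it from falciparum totals.
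3. Classify T1, with or without T2, as falciparum and T3 alone as vivax. Coinfections remain possible, and negative tests can miss malariae or ovale.
4. Treat unresolved patients promptly under national guidelines, covering possible falciparum.
5. Identify their species by four-species PCR or expert microscopy, and recall ovale patients for assessment for relapse prevention.
6. Investigate deletions only in PCR-confirmed falciparum, and base procurement on those findings. Until then, present falciparum positivity with and without T2-only results.

The evidence is thin, particularly for ovale, and results differ between laboratories. Cross-reaction may also be less common in low-density infections. Each programme should tabulate line patterns against PCR species and substitute its own rates. Specificity must be calculated separately for each non-target species, because good performance against vivax can conceal poor performance against malariae. WHO panel scores based on falciparum and vivax cannot expose this weakness.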